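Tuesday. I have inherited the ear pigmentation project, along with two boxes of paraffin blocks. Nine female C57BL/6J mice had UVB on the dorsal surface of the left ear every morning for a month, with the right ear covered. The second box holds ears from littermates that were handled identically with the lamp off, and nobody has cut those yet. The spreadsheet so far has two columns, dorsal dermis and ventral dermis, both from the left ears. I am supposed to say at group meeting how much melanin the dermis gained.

These columns come from two sides of one cartilage plate, and both sides can respond to the lamp. With repeated exposure, dorsal dermal melanin climbs while ventral melanin can sink below normal, leaving the sum about where it began. If I subtract one column from the other, I count the ventral loss as gain and could roughly double the answer.

So I need to cut the second box. The covered right ears are only a backup, since systemic effects could reach them. I'll stain fresh sections from both groups together, use one threshold, and trace dermis and epidermis separately on each side. I want positive area per millimeter of ear, averaged by mouse, because that adds across faces and is not diluted by thickening.

Then I'll divide treated means by littermate means for dorsal, ventral, and dorsal plus ventral, each with a confidence interval. I'll say "net gain" only if the sum rises.

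The ventral drop rests on one laboratory's work, so I'll look at our own ventral comparison first.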